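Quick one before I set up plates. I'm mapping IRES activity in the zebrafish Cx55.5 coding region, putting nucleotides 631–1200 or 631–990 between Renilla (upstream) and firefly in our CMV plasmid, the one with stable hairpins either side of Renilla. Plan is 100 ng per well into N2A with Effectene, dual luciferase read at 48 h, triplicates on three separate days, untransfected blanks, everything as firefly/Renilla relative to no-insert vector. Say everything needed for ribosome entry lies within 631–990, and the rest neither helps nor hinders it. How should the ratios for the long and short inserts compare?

Let's draw what the assay assumes: one intact RNA carrying both luciferases, with Renilla tracking the amount of message and firefly tracking internal entry. The design grew up around strong viral IRESs, where a little stray RNA hardly matters. We have a cellular sequence, probably weaker, delivered as DNA, so we need to ask whether it preserves that single message.

The insert could contain a cryptic promoter, giving a capped firefly-only transcript. A splice acceptor could do much the same by removing Renilla. The hairpins suppress scanning and readthrough but stop neither of these, and because capped translation is efficient, a small amount of such RNA could matter.

Now let's see where that activity would have to sit. Anything within 631–990 is in both constructs, so it would raise both ratios and leave them similar. To separate them, the extra 210 nucleotides would have to supply or modify a promoter or splice site strongly enough to rival the shared signal. That is possible, but nothing given points to it in this short stretch of coding sequence. It is a bigger concern for calling the signal an IRES than for predicting this comparison.

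We also change the distance to the firefly start codon. An upstream AUG in the extra segment could divert ribosomes, but we have supposed that the segment doesn't hinder entry, and a quick look at the sequence and junction frames covers the remaining concern.

So we should expect about equal firefly/Renilla ratios, both above the no-insert vector, with long over short near one. Go ahead with the plates, and check that raw Renilla is similar for the two inserts. Before attributing the shared activity to ribosome entry, we would want promoterless versions and transfection of capped bicistronic RNA, since equal ratios alone locate the activity without establishing its mechanism.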